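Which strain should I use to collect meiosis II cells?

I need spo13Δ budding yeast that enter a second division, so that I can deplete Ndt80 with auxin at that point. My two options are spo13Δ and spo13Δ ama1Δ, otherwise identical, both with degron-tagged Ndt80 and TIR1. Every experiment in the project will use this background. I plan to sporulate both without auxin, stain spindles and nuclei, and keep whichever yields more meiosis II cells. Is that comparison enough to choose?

Yes, those two strains are all you need.

Extra controls become necessary when someone uses strains like yours to claim that a deletion rescues spo13Δ by itself. The degron reduces Ndt80 about tenfold before any auxin is added, and it gives about half of spo13Δ cells a second division. Untagged spo13Δ and spo13Δ ama1Δ both divide once, so that claim would put the credit in the wrong place.

You are choosing between two strains for work that stays entirely in the tagged background. They differ only at AMA1, and comparing them tells you what the deletion does in exactly the cells you will use. Untagged versions could not be depleted with auxin, and scoring them would not change your choice.

I would run it like this:

1. Grow both diploids under the same conditions and move them to sporulation medium at the same density, so that differences in handling don't look like differences between strains.

2. Leave out auxin, and fix samples every half hour through the divisions. A single time point could favor one strain merely because it runs earlier.

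3. Stain tubulin and DNA, code the slides, and score a couple of hundred cells per sample. Record cells with two spindles and cells with four nuclei separately. Don't use spores as the readout, because Ama1 is needed to make them.

4. Plot both fractions against time. The four-nucleate plateau tells you how many cells complete the second division, and the two-spindle peak tells you how many you can catch at once.

5. Repeat with independent cultures, and record the result under the full genotypes, including the tagged allele.

Expect the double mutant to come out ahead in total second divisions, since most of its cells divide twice. Keep the strain that reproducibly gives you more meiosis II cells, and use its curve to time the auxin.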